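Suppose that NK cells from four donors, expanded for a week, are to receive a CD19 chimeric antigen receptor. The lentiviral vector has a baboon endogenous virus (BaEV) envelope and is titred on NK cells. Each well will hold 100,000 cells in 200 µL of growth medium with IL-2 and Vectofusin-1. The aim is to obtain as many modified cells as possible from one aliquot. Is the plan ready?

A titre borrowed from another cell type could mislead, but this one comes from the intended targets.

Notice instead that the additives have been chosen for delivery, while the liquid's physical properties have simply been inherited. Wherever suspended particles must attach to cells, those properties may influence how many encounters succeed, perhaps by altering how long contact lasts.

Here the vector has abundant receptors, but the medium's viscosity, about 0.8 centipoise (cP), is well below the empirical optimum. The aliquot will yield only a fraction of the cells that it could.

Thickening to 3 cP with methylcellulose gives such a construct about five times the transduction seen in plain medium with no enhancer, without detectably impairing viability or killing. Revise the plan accordingly. Calibrate a 3% stock of roughly 56 kDa polymer at 37°C, and add enough to reach 3 cP, counting the liquid supplied with cells and vector. Thicker mixtures work less well. Drop the Vectofusin-1, which is weaker alone and adds nothing in combination. Keep IL-2 at 100 U/mL, wash after 24 hours, and compare with unthickened wells on day nine.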